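When does thoroughness start doing harm? Centrifuge blood moderately and you remove platelets that inflate the measurement of a plasma lipid, sphingosine 1-phosphate. Spin longer and harder, and the measurement edges back up, possibly because compressed red cells give up theirs.

Or break bacteria with ultrasound to make an extract for protein synthesis. Go well beyond the best energy and activity drops, perhaps from released debris, though a warm incubation and another spin recover some. The mechanisms differ, but both procedures work best partway up the scale.

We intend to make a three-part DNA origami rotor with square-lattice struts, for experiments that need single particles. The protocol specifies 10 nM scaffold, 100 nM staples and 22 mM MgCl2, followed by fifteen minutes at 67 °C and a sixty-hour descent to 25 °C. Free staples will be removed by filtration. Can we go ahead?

Those sixty hours sit high on the scale, with nothing gentler for comparison. Past the useful stage, you keep paying for side effects. Annealing corresponds to the spin or the ultrasound, and the side effect is probably association between completed rotors. We could well get a dirtier sample than expected. The planned filtration would retain any clumps, and removing them by gel extraction would cost material.

So change the program first. Complexity doesn't demand a long anneal: such structures can fold in one to four hours, partly above 60 °C, with later warmth apparently adding little except aggregates. Use time-resolved light scattering, thirty minutes per degree, to identify the folding steps and their plateau times. Dwell only there, then cool quickly to 4 °C. Without an instrument, try 65 to 58 °C at thirty minutes per degree after denaturing, and check a gel, because your design might fold lower.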